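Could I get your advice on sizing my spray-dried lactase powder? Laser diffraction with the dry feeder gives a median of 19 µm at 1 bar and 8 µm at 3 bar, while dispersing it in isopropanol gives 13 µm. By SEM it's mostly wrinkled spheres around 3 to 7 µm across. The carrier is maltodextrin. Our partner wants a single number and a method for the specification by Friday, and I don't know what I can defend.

I'd base the specification on wet dispersion in isopropanol with controlled sonication, but I wouldn't commit to 13 µm yet. A median that falls with pressure, alongside 3 to 7 µm spheres, suggests you're measuring agglomerates. The 8 µm result is probably nearest the primary size, since diffraction weights by volume and reads larger than SEM impressions.

Tomorrow, measure in dry isopropanol after 0, 30, 60, 120 and 240 seconds of sonication, at about 5 to 10% obscuration. Water makes maltodextrin sticky, so use a fresh bottle, and let thermal ripples settle before reading. Choose a time on the plateau and check a drop by microscope for clumps or fragments. If clumps persist, add about 0.1% Span 80.

Also run the dry feeder from 0.5 to 4 bar. Agreement between wet and dry plateaus is your best defence. If only the dry result levels off, use that method, provided the particles aren't breaking.

Then measure six independent preparations and report the mean Dv50 and standard deviation, with Dv10, Dv90, instrument, optical model and dispersion settings. Call the limits provisional until you have at least three batches.

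If time runs out, give them “Dv50 8 µm, dry dispersion at 3 bar, provisional”. Do ask what it's for, because gentle dispersion is more relevant if they care about powder handling.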